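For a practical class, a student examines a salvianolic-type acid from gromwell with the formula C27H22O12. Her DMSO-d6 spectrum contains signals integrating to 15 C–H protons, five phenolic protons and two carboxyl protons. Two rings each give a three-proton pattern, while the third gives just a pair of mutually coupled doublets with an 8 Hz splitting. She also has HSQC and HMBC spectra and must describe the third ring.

1. What would most chemists try first? They would read the two doublets as adjacent protons on a tetrasubstituted ring.

2. When would that mislead? In these acids, C–H signals sometimes broaden away in DMSO-d6, leaving unexplained hydrogens or partnerless couplings. That calls for adding D2O and recounting.

3. Does that apply here? It does not, because her 15 C–H and seven measured exchangeable protons supply all 22 hydrogens. She should accept the tetrasubstituted ring and place its substituents from her HMBC, without further experiments.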